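Enzymes that destroy bacterial walls are ranked by how they clear a cloudy suspension. An impaired variant may do little for an hour and then clear it rapidly, possibly because damage must accumulate. A short assay designed around the normal enzyme misses this activity altogether.

Morpholinos, which make cells skip a segment of RNA, pose a similar problem. They act within days in flat cultures but can take weeks in lab-grown retina. Judged early, they invite higher, toxic doses when more time would serve. Both tests end on a schedule that only the prompt cases can meet.

**Worked case**

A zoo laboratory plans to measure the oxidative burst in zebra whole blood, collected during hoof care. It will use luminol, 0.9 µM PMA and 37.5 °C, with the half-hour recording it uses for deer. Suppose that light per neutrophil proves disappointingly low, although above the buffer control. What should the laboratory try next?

Deer stand where the normal enzyme stood, fixing the length of the test, and adding PMA would resemble raising the morpholino dose. If zebra blood is slow, the recording understates its capacity and suggests a weakness that does not exist.

There is a specific reason to suspect this. Horse blood under these conditions peaks at about 50–60 minutes, compared with 10–15 in deer. The cause is unknown, and zebras need not match. The laboratory should therefore leave the PMA unchanged and read fresh samples from a few animals every 5 minutes for at least 90, with buffer controls. A delayed response should keep rising past the half-hour before falling. If it is still rising at the end, recording should continue.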